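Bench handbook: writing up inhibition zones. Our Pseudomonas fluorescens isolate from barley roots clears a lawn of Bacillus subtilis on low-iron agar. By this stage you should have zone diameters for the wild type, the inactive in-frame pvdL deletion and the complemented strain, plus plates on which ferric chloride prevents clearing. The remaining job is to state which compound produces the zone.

1. Record only that inhibition requires pvdL and low iron. Disabling pyoverdine synthesis can also remove a separate antimicrobial, and iron represses the same pathway.
2. Purify pyoverdine and check it by HPLC, because other metabolites can accompany it.
3. Test doses spanning natural production on the original lawn and agar, with iron-saturated and solvent controls. Faint inhibition cannot explain strong clearing.
4. Measure pyoverdine and activity across mutants and low-iron media. Abundant pigment without inhibition suggests it is insufficient.
5. Name pyoverdine only if realistic doses reproduce the zone and activity purifies with it.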